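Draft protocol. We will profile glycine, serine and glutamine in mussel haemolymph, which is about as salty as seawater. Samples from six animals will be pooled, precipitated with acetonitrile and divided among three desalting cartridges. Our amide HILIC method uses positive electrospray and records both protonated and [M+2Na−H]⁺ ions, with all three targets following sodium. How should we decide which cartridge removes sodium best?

Comments. Whatever score you choose will come from a detector exposed to the very material being removed. If that material impairs detection, the dirtiest preparation can give the smallest reading. PCR on sheep nasal swabs behaves this way: a tenfold dilution can reveal bacteria missed in the neat extract, because inhibitors are diluted too.

The tempting score here is the size of the sodium adducts. But abundant sodium also stifles electrospray, so a poor cartridge could give small adduct peaks and win.

In plasma, taking out more than 90% of the sodium can increase [M+2Na−H]⁺ areas for polar amino acids that follow it, with decreases confined to the earliest, least polar ones. Probably the gain in ionization outweighs the loss of sodium supply. For haemolymph this is a suspicion, which the following steps should settle.

1. Keep a precipitated-only portion of the pool for comparison.
2. Rank sodium removal using its formate cluster at m/z 226.95.
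3. Tabulate protonated and adduct areas separately, without penalizing a cartridge for larger adducts.
4. Infuse labelled targets after the column while injecting each extract and a solvent blank. Suppression should appear as a dip below the blank, and a good cleanup should make it shallower where your targets elute.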